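A black pellet in a centrifuge tube is bad news for someone growing B16F10 mouse melanoma cells. It suggests that they have been crowded, and will form smaller or fewer tumours despite being alive, probably because they have become more mature. More generally, a correct dose of live cells can conceal a consequential past.

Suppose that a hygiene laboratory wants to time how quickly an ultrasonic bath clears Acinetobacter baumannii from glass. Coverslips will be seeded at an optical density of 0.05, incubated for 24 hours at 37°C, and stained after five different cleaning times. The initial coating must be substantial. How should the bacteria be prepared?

Here too the dose is fixed while the preceding culture is unspecified, and the habits cells acquire in one vessel travel with them to the next. The starter matches the melanoma dish, and optical density the reassuring cell count. An ill-chosen starter would leave so little coating that the later time points blur together.

The melanoma remedy of keeping cultures sparse is no guide, however. For A. baumannii, the known lever is agitation: still starters give much more biofilm on glass than shaken ones at equal density. Inoculate low-salt LB with a fresh colony, let it sit for about 24 hours at 37°C, and mix only when diluting to 0.05. Keep vessel, volume and age the same for every run.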